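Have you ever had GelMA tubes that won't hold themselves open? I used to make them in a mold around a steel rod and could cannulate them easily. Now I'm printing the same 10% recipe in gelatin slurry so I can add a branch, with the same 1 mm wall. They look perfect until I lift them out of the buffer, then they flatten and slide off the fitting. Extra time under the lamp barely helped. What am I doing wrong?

Your printed wall is probably much softer than the molded one. GelMA printed in gelatin slurry can lose over 90% of its cast stiffness while looking perfect, probably because particles get into the ink and melt out, leaving pores that extra light cannot close. Compact the slurry well, print concentric perimeters and increase their overlap by 10 to 20% to improve bonding, but don't count on regaining molded stiffness.

Photoinitiator can also diffuse into the slurry and weaken the cure. Add initiator to the slurry at the same concentration as in your ink, shield it from light while printing and cure immediately, from both sides if possible.

The size of the loss depends on your ink and bath, so print short straight tubes with and without initiator in the bath, and mold one from the same ink. If the supplemented print stands up, you have your fix. If it splits along layers or weeps dye, work on fusion. If only the molded tube stands, suspect porosity. If the molded tube also slumps, check the ink and lamp.

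You may firm up existing tubes by soaking them in initiator for 15 minutes and curing again over a rod. Cannulate under buffer and tie them onto a barbed fitting with a soft suture. If they remain too floppy, thicken the ends to 1.5 to 2 mm. The surest fix is to return to molding, with two rods that meet at the branch and pull out separately.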